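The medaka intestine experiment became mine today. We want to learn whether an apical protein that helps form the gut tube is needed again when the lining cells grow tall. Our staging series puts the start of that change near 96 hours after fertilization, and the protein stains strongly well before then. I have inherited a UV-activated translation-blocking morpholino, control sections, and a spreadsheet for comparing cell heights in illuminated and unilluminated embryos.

Each height in that spreadsheet will come from a cell that grew using whatever protein it contained, including protein made before the lamp came on. Illumination frees the morpholino, binding halts translation, and only then does the stock dwindle without replacement. If I illuminate at hour 92, normal heights might simply mean that the stock lasted.

I should therefore allow close to a day. Taking 22 hours from 96 gives hour 74 as my first choice, and I will bracket it with batches at 68, 80 and 86. I want the last of these that produces a convincing height change in a properly formed tube. It feels uncomfortable to start while the gut is still organizing, but the remaining protein should probably cover that interval.

I am carrying this number over from a handful of zebrafish eye genes, and turnover in medaka gut could differ considerably. Staining some embryos at hour 96 will show whether I allowed enough time. I will also count differentiated cells and keep injected siblings in the dark until fixation to reveal any leakage.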